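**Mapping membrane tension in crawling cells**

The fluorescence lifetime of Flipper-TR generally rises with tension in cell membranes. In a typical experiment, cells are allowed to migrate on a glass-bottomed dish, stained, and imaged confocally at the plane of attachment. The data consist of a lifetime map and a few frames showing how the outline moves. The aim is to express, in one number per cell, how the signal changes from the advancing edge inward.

Simply subtracting the interior from the edge overstates the gradient and can create one in a motionless cell. Unattached membrane reads about 0.25 ns above membrane attached to glass, and both contribute at the outline. This probably accounts for the elevated band, 1–2 µm wide, found even at retracting edges. Protrusion produces a different shape, a nearly linear fall of about 0.2 ns over 10 µm or more.

To isolate that fall, assign front and rear sectors by their motion and average lifetime in 0.5 µm steps of distance d from the nearest edge. The point where the pooled rear curve flattens sets the cutoff, with 2–3 µm a reasonable start. Fit τ(d) = a − G·d to each front curve between the cutoff and 10–12 µm, ending sooner if pooled curves level out. Persistent migration typically gives G of 0.01–0.02 ns/µm.

Apply one window to all conditions. Because these distances have not been benchmarked, verify that the rear slope is near zero and that shifting the cutoff inward by 1 µm barely alters G.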